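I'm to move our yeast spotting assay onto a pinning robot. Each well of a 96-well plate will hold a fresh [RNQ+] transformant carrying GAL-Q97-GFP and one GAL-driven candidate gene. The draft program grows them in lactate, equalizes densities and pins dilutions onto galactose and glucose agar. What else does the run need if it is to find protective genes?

I'll add an overnight incubation in 2% galactose before pinning, with empty-vector and Hsp104 wells on every plate. Co-induced suppressors taken straight from lactate give only scattered colonies, even Hsp104, so a small pinned drop could easily look blank. After preinduction they grow uniformly, and inactive candidates still fail.

If I also pin from lactate, I'll tally stray colonies against the vector positions, since only certain genes produce them. The wells I pick for retransformation will be those that outgrow empty vector after the same night in galactose.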